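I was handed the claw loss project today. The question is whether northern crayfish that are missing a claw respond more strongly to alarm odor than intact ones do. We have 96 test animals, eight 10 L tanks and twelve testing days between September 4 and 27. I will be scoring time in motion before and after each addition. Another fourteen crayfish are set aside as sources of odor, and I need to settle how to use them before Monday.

My first instinct is to kill one each morning, but then every day has its own donor, and I lose twelve animals. Cut-site rinse should survive our 24 days at −20°C, since it lasts about a month and works even at one donor per 10 L. One pool from three animals solves both problems.

I'll chill two females and a male for ten minutes and split them down the midline. Cutting both palms and three abdominal joints gives ten faces each, and 10 mL per face makes 300 mL altogether. I'll filter it, mix it and immediately freeze fifteen 20 mL tubes, leaving three in reserve.

Each day's tube becomes 200 mL after thawing. Cue tanks get 20 mL near the animal, and anything left after 3.5 hours is discarded.

Not every lab finds that frozen cue works, so I need my own check. Both claw groups will have water controls daily. If (after − before)/before stops being more negative with cue than with water, I'll suspect the batch.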